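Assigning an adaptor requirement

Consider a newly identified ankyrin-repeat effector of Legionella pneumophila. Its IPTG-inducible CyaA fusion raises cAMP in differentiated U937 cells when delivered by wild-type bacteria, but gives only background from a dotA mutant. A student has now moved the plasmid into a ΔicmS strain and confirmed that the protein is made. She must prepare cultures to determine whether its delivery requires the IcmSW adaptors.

She should induce both strains during early exponential growth and harvest about 2.5 hours later, in late exponential phase, checking by immunoblot that the mutant retains wild-type amounts of DotL. The Dot/Icm system is already active at this stage. Conventional post-exponential cultures would mislead her however carefully they were matched, because only the mutant degrades this coupling protein on entering stationary phase. Even adaptor-independent effectors then appear dependent. Reduced cAMP supports an adaptor requirement when fusion levels are comparable and an independent control, such as RalF, is delivered normally.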